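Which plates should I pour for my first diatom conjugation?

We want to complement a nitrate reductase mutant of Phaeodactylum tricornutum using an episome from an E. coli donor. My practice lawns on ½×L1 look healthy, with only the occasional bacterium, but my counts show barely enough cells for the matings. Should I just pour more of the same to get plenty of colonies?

Best answer: Make the growth plates ½×L1 with 5% LB, adding 50 mL per final litre once the agar cools to 50°C. Grow the diatoms for four days at 18°C under lights. Extra plain plates only supply more cells, whereas LB roughly doubles both your harvest and the exconjugants from a given number of cells. Occasional bacteria are no reason to leave it out, though you should check for overgrowth before mating. Evidence across strains is lacking, so try both media once at the same diatom density.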